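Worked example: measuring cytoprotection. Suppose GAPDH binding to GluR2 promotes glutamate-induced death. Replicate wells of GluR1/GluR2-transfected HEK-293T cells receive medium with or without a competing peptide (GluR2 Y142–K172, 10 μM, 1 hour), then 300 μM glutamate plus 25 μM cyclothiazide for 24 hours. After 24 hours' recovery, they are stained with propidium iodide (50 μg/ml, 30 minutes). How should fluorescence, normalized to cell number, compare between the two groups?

The peptide-treated wells should fluoresce less. Glutamate activates the GluR1/GluR2 receptors, cyclothiazide limits their desensitization, and propidium iodide enters the cells whose membranes subsequently fail. The peptide mimics part of GluR2's extracellular amino-terminal domain, so it can compete for GAPDH from the medium and weaken the death signal.

Could the peptide change survival or staining by itself? To erase the difference, it would have to kill about as many cells as it rescues, and to fake one, it would have to suppress the dye signal or prevent substantial background death. There is little reason to expect either from 10 μM of a soluble receptor fragment. Staining comes two days after the pretreatment, and the dye, at roughly 75 μM, far exceeds any remaining peptide. Glutamate-induced injury should also outweigh small shifts in baseline survival.

The straightforward prediction holds. Fluorescence per cell should be lower with the peptide, although probably above that of unchallenged cells, since competition may be incomplete and some injury may not depend on GAPDH.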